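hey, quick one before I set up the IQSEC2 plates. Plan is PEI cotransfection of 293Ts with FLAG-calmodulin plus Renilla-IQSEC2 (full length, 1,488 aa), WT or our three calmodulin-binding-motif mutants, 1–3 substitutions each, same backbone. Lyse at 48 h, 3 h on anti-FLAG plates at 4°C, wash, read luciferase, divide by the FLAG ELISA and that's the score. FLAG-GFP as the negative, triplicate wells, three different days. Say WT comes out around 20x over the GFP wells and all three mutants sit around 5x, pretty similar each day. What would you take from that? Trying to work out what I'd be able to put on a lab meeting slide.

The thing I'd think about first is that the FLAG ELISA corrects for captured calmodulin, but not for how much Renilla-IQSEC2 went into the well. If the mutants transfected poorly, were unstable or harmed the cells, they would score low even with normal binding. After subtracting background, though, you're comparing 19 with 4, so all three would need roughly fivefold less available protein on every day. That's a lot to ask of one to three substitutions in a 1,488-residue protein on the same backbone. Prep and transfection differences are usually much smaller, and substantial cell loss would be visible. Reading luciferase in a little of each input lysate will put a number on it, but I wouldn't expect it to erase the difference.

Calcium affects how broadly you can word the result. IQ-type motifs can bind calcium-free and calcium-loaded calmodulin differently, so a defect in one condition may be smaller in the other. All your constructs see the same buffer, so the comparison is fair. Just state whether the lysis and wash buffers contain calcium or a chelator.

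I'd take that result as good evidence that the motif is needed for full calmodulin association, with three different mutants supporting each other. Your slide could say, "Calmodulin-binding-motif mutations reduce IQSEC2 co-capture with calmodulin about fourfold in 293T lysates," which is about 20% of WT after background subtraction. Show each day's values alongside the GFP baseline. I'd say "reduced" because 5x is still above background, and I wouldn't present it as a fourfold affinity change, since the signal also depends on what survives the washes. Go ahead and set up the plates.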